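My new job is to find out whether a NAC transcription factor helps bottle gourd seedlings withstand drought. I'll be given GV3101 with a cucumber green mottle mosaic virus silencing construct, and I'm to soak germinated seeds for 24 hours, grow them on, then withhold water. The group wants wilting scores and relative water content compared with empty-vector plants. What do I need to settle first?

The drought comparison depends on how many plants are silenced, so I need to fix the bacterial density. My habit from injections would be OD600 1.0, but in this soak that bleaches only a quarter or so of phytoene desaturase controls. At 0.4, I can expect close to nine in ten. With mostly unsilenced plants, I could see ordinary wilting and wrongly dismiss the gene.

I'll soak all groups at 0.4, include a bleaching control, and confirm that the NAC transcript is down before I stop watering.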